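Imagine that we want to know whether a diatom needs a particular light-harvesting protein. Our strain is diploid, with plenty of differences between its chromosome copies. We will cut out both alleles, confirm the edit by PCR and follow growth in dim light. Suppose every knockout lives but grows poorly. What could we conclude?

We could conclude little until we saw their chromosomes. In SC5314-derived *Candida albicans*, every recovered *KSR1* null can have lost heterozygosity along most of a chromosome, unnoticed by deletion PCR. That yeast gives us reason to check our diatom, since survival and slow growth might both depend on an altered background.

So sequence the knockouts and their immediate parent. At each parental heterozygous site, divide alternate reads by total reads. You want about one half, and runs of zeros or ones reveal the loss. We will judge the protein only from knockouts that keep the parent's heterozygosity.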